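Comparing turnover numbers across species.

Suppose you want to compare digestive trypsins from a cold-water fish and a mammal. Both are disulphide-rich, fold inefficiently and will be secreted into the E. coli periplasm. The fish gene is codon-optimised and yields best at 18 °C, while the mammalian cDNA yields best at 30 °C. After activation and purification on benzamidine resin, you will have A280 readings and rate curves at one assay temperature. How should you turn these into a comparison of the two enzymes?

Dividing each Vmax by total protein would mix the species difference with any difference arising in production. In a related protease secreted in E. coli, bovine enterokinase light chain, apparent kcat can vary severalfold with codon usage or expression temperature, even after active-site affinity purification. It is unclear whether this reflects functional fraction or ordinary batch and fitting variation. Treat it as a risk for your trypsins, without assuming its size or direction.

1. Check before ordering new genes. Purify one trypsin at least twice at each expression temperature, including both gene versions if you have them. Compare low-substrate specific activity, kcat and Km on one plate.

2. Read the pattern. If conditions differ more than replicates, unmatched preparations cannot be compared. If replicates scatter widely, improve preparation and quantification. If only kcat and Km move, in step, report kcat/Km.

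3. Whatever the check shows, match production for the comparison you intend to publish. Design both genes by the same codon scheme, with identical codons at shared residues. Use one host, expression temperature, induction, activation and purification procedure, even at some cost in yield.

4. Make at least two independent preparations of each enzyme. Repeated wells from one eluate cannot reveal preparation scatter.

5. Titrate active sites where possible, for example with p-nitrophenyl guanidinobenzoate, and use kcat = Vmax/[active sites]. Binding benzamidine does not guarantee activity after elution. Titration removes inactive protein from the calculation, but cannot repair a poor fit or a shifted Km.

6. Compare both kcat and kcat/Km against the spread between preparations.

7. Remake the pair at a second shared expression temperature, since a ranking under one condition may not hold under another.

Attribute the difference to the enzymes themselves if it exceeds that spread under both conditions. Otherwise, report the comparison as unresolved.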